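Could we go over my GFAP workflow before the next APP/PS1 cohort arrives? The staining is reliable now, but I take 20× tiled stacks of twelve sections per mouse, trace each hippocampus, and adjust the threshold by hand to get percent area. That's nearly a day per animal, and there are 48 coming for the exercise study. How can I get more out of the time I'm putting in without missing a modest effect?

Cut back to about six evenly spaced sections per mouse, imaged as single-plane 10× tiles, and automate the threshold. Variation between animals usually dominates, so keep all 48 and spend less on each.

Test this on eight to ten previous mice. Recalculate from alternate sections, then reimage at 10×. If the values track your originals with little extra spread, switch. If fine processes disappear, keep 20× and drop only the stacks.

Batch process with background subtraction and one threshold rule, chosen blind, or a QuPath pixel classifier if background varies. Draw quick outlines on DAPI and review the masks as a montage. Aim for about an hour per mouse.

Also size-filter those masks, starting at 1400 µm², and report clustered and total area by subregion, since losses between plaques can cancel gains around them. This isn't universal, so check it and the cutoff on your previous mice.

Balance exercise groups and sexes across staining batches, with reference sections in each, because batch drift can swamp a modest effect.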